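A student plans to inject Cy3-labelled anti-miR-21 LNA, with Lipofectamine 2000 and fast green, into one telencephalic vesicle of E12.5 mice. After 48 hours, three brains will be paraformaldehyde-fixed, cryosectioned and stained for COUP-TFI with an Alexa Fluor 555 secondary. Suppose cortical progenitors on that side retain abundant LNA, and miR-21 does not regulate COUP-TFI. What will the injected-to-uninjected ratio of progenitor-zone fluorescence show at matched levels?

Let's trace everything that ends up as light in our image. The LNA enters one ventricle with Cy3 attached. Some washes away in cerebrospinal fluid and some may reach the opposite side, but we are told that plenty remains in the injected progenitors after 48 hours. Fixation and cryosectioning do not destroy Cy3, and much of the oligonucleotide should stay trapped in the fixed cells through the washes.

Next we follow COUP-TFI. Since miR-21 does not regulate it, matched levels should contain about equal amounts on both sides, and bind equal amounts of Alexa Fluor 555 secondary. At the microscope, however, our two paths merge. Both dyes absorb near 550–555 nm and emit near 565–570 nm, so ordinary filters cannot separate them. The injected side gives us antibody signal plus Cy3, while the other gives us essentially antibody alone.

Is the extra light enough to matter? If Cy3 contributes just a third as much as the stain, our ratio becomes about 1.3, and abundant labelled LNA could easily rival the stain. A nuclear mask would exclude some endosomal fluorescence, but transfected oligonucleotides also enter nuclei. Injection damage could pull the ratio down by killing progenitors, but that should be mostly local and is unlikely to cancel the added dye.

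We should therefore expect a ratio above one, possibly well above, although COUP-TFI is unchanged. That would look just like the derepression expected from blocking miR-21, and all three brains could agree. The student should switch to a far-red secondary such as Alexa Fluor 647, check injected sections without primary antibody for background from Cy3 or residual fast green, and include a Cy3-labelled scrambled LNA. With the signals separated, the ratio should be about one.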